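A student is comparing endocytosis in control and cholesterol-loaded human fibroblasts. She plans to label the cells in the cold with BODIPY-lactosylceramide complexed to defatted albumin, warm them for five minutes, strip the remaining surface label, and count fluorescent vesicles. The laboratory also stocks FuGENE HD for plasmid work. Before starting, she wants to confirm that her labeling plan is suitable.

Which feature of this probe matters when choosing its carrier?

Lactosylceramide is uncharged, so it offers no negative charge for a cationic reagent to pair with.

When would albumin be a weak choice?

It falls short with anionic sulfatide, especially when measuring slow turnover. That lipid can be delivered like DNA, and FuGENE HD can improve its uptake severalfold. No such gain should be assumed for neutral lipids.

How should she proceed?

She should use the albumin complex as planned, keeping labeling, warming, stripping and imaging conditions identical between the two groups.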